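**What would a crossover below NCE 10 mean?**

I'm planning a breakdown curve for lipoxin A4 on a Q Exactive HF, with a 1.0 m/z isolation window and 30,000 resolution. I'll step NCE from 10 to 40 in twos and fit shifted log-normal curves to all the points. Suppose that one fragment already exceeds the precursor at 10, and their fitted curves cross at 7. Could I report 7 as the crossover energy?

**Best answer**

That number would come from extending a curve past the lowest settings, so it depends heavily on what those settings really do. Whenever a response stops tracking its control, a smooth model still treats each setting as a step along the axis. It bends to accommodate the repeats, and anything extrapolated from the bend inherits the distortion.

Your points from 10 to 18 may well be such repeats. Although the HF accepts NCE 10, mediator intensities often barely move until about 18, possibly because the applied energy has a floor. Being fragile doesn't exempt a compound. You would be assigning lipoxin A4 a precise, very low crossover that mostly reflects how the model handles a flat stretch.

If the fragment already leads on the plateau, report the crossover as unresolved.

You can still get a useful curve. Start with replicates at 10, 18 and 20. If the first two agree within scatter, drop 12, 14 and 16, but keep them if they disagree. If 20 matches too, search upward for the first change. For an edge near 18, a good set is 10, 18, 20, 22, 24, 27, 32 and 40. Fit each ion without the points below the edge, inspect the residuals at both ends, and quote predictions only above it.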